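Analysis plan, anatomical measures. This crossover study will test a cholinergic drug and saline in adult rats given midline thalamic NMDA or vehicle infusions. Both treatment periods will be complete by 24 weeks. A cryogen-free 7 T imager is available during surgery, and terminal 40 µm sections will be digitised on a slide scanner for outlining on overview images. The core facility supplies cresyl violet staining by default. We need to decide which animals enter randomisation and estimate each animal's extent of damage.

Eligibility will be judged by T2 imaging one hour after infusion, and final damage will be measured on NeuN sections.

We will acquire turbo-RARE images with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices. Hyperintense volume will equal summed area times slice spacing. Effective infusions should already be obvious, with almost no signal from vehicle. Because evidence is limited and inconsistent between laboratories, a pilot including vehicle controls will establish our cutoff against histology. NMDA rats below it will not be randomised. Hyperintense volume will not represent damage, since oedema makes it about five times larger, by a factor that differs greatly among animals.

Every fourth section, from a random start, will receive NeuN staining. Lesion volume will be the summed neuron-free area, including gliosis, times 0.16 mm. We will sample more densely if the Gundersen-Jensen coefficient of error exceeds 7%.

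Digitising cresyl violet slides does not remove the glial staining that masks lesion margins. At 24 weeks, overview tracing would probably capture less than half the loss.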